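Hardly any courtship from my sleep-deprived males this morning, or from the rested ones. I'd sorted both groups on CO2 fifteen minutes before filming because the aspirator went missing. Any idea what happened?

It was almost certainly the CO2. Flies walk again within minutes, but courtship can stay depressed for hours, which explains why both groups failed. This run says nothing about sleep loss.

1. Repeat with fresh males, sorted into individual tubes at least 24 hours ahead, preferably 48. Sort the females early too.
2. Transfer without anesthesia on the day. You can make an aspirator from tubing, a cut pipette tip and a scrap of mesh, so make a spare.
3. Before the next overnight run, try a few ungassed, rested males with virgins. Most should court within a few minutes.

If those also fail, check that the males are at least four days old and the chambers are clean, well lit and near 25°C.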